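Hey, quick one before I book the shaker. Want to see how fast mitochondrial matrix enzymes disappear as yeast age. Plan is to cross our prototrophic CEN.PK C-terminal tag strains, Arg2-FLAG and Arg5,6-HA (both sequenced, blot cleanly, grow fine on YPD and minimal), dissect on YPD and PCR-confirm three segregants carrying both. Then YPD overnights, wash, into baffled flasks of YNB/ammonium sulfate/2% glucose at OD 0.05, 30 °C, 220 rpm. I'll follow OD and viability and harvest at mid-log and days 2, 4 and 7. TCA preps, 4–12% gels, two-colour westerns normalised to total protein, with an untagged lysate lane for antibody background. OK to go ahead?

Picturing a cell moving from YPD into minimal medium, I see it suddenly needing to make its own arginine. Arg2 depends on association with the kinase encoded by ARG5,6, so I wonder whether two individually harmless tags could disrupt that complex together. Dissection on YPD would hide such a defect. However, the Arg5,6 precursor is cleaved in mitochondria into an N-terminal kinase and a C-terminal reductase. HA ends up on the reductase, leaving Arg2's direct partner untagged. That makes a direct clash less likely, but is a direct clash the only way this pair could fail? The kinase and reductase come from one precursor, so HA might alter its processing or abundance, and I cannot assume that the reductase stays away from the complex after cleavage. A small defect could be harmless beside normal Arg2 yet serious beside a slightly weakened Arg2-FLAG. Growth of the parents cannot settle this, because each carries only one tag.

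If the defects do combine, the segregants would look healthy on YPD and pass PCR, then perhaps manage a doubling or two on stored arginine before stalling in the flasks. Your OD readings would tell you only once the week's run had begun. A partial defect could be more misleading, since arginine limitation might change both survival and the abundance of these enzymes. Supplementing the cultures would leave the defect in place while repressing the pathway.

I cannot be sure the pair fails, but I would hold the booking for a plate test. Spot washed cells in tenfold dilutions from OD 0.5 on minimal medium with and without 1 mM arginine, comparing all three segregants with the parents and an untagged strain. If the doubles grow normally without arginine, proceed. If they need it, age the two single-tagged strains separately.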